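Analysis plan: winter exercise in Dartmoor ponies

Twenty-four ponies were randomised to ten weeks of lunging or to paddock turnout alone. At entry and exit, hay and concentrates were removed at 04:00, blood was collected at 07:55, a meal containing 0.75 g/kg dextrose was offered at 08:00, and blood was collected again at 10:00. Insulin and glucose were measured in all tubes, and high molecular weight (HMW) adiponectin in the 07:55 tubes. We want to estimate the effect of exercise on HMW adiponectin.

Feeding conditions determine whether the two visits can be compared directly. An in-feed glucose test can lift HMW adiponectin by roughly 20–50% within two hours, so a resting value at entry paired with a post-test value at exit could pass for a training benefit. Here, every adiponectin result comes from blood taken five minutes before the dextrose, after almost four hours without feed. The test meal cannot have affected these values, and the standard analysis applies.

1. Summarise concentrations by group and visit, and plot each pony's change.
2. Regress log exit concentration on group and log entry concentration.
3. Exponentiate the group coefficient and its 95% confidence limits to obtain the adjusted ratio of geometric means, exercise relative to turnout.
4. Inspect the residuals for unequal variance and influential animals.

Ponies will be analysed in their assigned groups, and any missing samples will be listed. No further assays or feeding adjustments are required. The ratio will be reported as the estimated effect of exercise on resting HMW adiponectin.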